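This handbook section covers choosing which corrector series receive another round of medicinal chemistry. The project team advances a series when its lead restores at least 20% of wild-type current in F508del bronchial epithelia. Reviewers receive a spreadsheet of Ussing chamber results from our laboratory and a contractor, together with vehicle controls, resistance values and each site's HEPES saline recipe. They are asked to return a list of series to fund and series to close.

Close no series until its lead has been measured with millimolar phosphate and apical sodium in the bath. Phosphate-free saline can cut rescued current severalfold while sparing wild-type, so normalized results can still fall on the wrong side of the cutoff.

1. Read both recipes, because good controls cannot reveal this bias. Flag phosphate-free values as probable underestimates.
2. Retest flagged leads with 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄ on both sides, removing 4.9 mM KCl to balance potassium. Add calcium from a separate stock, set pH 7.4 at 37°C, and check for precipitate.
3. Use amiloride, and build gradients with sodium gluconate, since the enhancement depends on apical sodium.
4. Apply the cutoff to 100 × I(corrected)/I(wild-type), using CFTRinh-172-sensitive currents from identical solutions. List vehicle results too, to show baseline function.
5. Never substitute a multiplier for retesting. Evidence is sparse, and new compounds may respond differently. Check each lead with and without phosphate at matched potassium, chloride and pH.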